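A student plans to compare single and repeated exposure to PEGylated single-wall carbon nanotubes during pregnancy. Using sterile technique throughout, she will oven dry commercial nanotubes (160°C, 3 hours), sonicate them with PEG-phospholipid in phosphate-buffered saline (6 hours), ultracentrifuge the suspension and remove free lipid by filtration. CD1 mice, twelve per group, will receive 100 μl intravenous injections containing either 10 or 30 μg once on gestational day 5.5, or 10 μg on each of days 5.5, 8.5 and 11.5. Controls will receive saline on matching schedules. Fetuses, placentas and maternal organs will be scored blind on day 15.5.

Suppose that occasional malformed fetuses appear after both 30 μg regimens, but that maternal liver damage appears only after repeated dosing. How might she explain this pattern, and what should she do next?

The pattern suggests that fetal risk depends on total dose, whereas liver damage depends on repeated or recent exposure. She should next separate repetition from timing and confirm the malformations in more litters.

Both affected regimens deliver 30 μg, beginning shortly after implantation, and could disturb the embryo directly or through the developing placenta. Occasional malformations also arise spontaneously, so she must compare them with controls using the litter as the unit.

The liver takes up circulating nanotubes and clears them slowly, so successive doses may sustain injury. However, the repeated group is examined four days after its last injection and the single-dose group after ten, by which time an early injury could have healed.

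Could endotoxin be responsible? Baking at 160°C does not guarantee its removal, but fetal or liver damage in mice generally takes something approaching a microgram or more. That would be roughly a few percent of the nanotube dose, which is implausible for baked material handled with sterile reagents. It is an unlikely explanation.

She should add single 30 μg doses on days 8.5 and 11.5, and assess liver histology and serum transaminases at matched intervals after the last injection. Damage after a single late dose would point to timing, while damage confined to repeated dosing would implicate repetition. Measuring nanotubes in liver, placenta and fetus would help to distinguish direct fetal exposure from placental or maternal effects.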